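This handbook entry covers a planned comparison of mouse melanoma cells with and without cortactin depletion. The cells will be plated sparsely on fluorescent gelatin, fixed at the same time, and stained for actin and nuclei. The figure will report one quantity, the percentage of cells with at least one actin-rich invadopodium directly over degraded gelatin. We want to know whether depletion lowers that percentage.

Score these coverslips cell by cell in the usual way. Looking only beneath cells falls short when the question concerns degradation in general, because mouse melanoma cells can also leave spots in open gelatin, and that count can change far more than the count beneath them. Here the quantity is defined by actin lying over a hole. A distant spot cannot enter it, however that spot formed.

1. Plate equal numbers and image both groups with the same settings, so that invadopodia are equally easy to detect.
2. Choose fields in the nuclear channel, so that striking holes do not steer the sampling.
3. Overlay actin and gelatin. Call a cell positive if an actin punctum coincides with a dark spot, since actin alone does not show degradation.
4. Calculate 100 × positive cells ÷ all cells scored for each coverslip, which allows for differing cell numbers.
5. Compare the groups across independent experiments, and report the result as the percentage of cells with degrading invadopodia. No count of the open gelatin is needed.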